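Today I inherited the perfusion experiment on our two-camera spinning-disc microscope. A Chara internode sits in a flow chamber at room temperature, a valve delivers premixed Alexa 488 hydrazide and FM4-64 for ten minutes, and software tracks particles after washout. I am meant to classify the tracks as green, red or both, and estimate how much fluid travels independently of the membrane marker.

One valve synchronises arrival at the wall, but I need synchronised availability at the membrane. If the wall slows one dye more, I'll be tracking single-coloured vesicles that merely look sorted, however good the cameras are. So I'll hold the chamber on ice with both dyes for 45 minutes, suspending endocytosis while they soak through, then flush cold and warm for 40 minutes. My readout is dual-coloured tracks over all tracks containing green. Since this explanation is tentative, I'll compare against warm delivery, equally chased, before calling anything independent.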